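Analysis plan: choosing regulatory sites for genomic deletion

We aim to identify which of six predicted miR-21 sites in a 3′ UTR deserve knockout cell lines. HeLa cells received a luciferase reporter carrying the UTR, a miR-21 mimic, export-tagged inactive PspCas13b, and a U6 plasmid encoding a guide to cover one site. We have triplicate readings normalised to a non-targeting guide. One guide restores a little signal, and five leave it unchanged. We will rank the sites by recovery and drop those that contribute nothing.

A hasty ranking would discard five sites that may never have been covered. Shielding happens in the cytoplasm, but U6 guides remain mostly nuclear even when Cas13b carries an export tag. A flat reading could therefore reflect either an unimportant site or too little guide-loaded protein. We will postpone ranking until we have repeated the measurements with U1-expressed guides, which are capped and exported.

1. We will reclone every spacer, including the non-targeting one, behind about 400 bp of human U1 snRNA promoter, with adenosine as the first transcribed nucleotide. The guide, a 30-nucleotide spacer followed by the direct repeat, will replace the whole snRNA body. Neither stem-loop 4 nor the Sm site will remain, since the Sm site causes nuclear re-import.

2. After the guide, we will retain the native downstream region of about ten nucleotides and the U1 3′ box, using no other terminator or polyadenylation signal. The protein will stay the same.

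3. We will confirm that each spacer supports knockdown with active PspCas13b. Sites whose spacers fail will be recorded as untested and given new guides.

4. With inactive protein, we will run both promoters side by side. For each, recovery will be the normalised signal with the targeting guide divided by that with the same promoter's non-targeting guide.

5. We will examine guide location by RNA FISH with Cas13b co-expressed, because unbound U1 guides appear unstable. This check matters because the direct localisation evidence comes only from CasRx.

6. We will rank sites by U1 recovery and its uncertainty, treating any remaining negatives as provisional, since cleavage does not guarantee shielding.

Support for this approach comes mostly from transiently transfected reporters, and protection from endogenous miRNAs is untested. Before making cell lines, we will mutate the shortlisted sites in the reporter and check their effect without the mimic.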